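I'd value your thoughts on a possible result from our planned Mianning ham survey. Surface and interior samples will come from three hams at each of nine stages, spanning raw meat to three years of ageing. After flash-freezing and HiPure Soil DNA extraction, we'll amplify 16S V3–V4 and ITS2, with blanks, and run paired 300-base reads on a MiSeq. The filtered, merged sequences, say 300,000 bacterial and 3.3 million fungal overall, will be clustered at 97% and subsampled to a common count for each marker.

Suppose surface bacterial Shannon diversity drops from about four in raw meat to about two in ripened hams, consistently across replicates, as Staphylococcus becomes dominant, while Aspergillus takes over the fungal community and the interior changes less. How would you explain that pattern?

If this pattern turned out to be wrong despite clean blanks, where would I look? My first thought is sequencing depth, which blanks can't assess. There are 54 samples, so the averages are about 5,500 bacterial and 61,000 fungal reads each, with the common subsampling depth somewhat lower. A few thousand bacterial reads will miss rare taxa, but Shannon diversity depends mostly on the commoner ones. Using natural logarithms, a fall from four to two means going from about 55 effective taxa to about seven. Undersampling would probably shift the index by roughly a tenth or so, and it would lower the diverse raw samples most, shrinking the apparent decline.

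My other thought is that raw meat carries few bacteria and plenty of pig DNA, so stray sequences could inflate its starting diversity. Reagent contaminants should appear in the blanks, while host sequences would not. However, host reads collapse into a few recognisable clusters that can be removed before subsampling. They would cost depth, but could hardly manufacture dozens of effective taxa or a consistent rise in Staphylococcus.

I would therefore explain the pattern as ecological selection during curing. Raw surfaces start with a mixed collection from the animal, slaughter and handling. Salting and drying then lower water activity, suppressing many of those organisms and favouring salt-tolerant staphylococci, probably coagulase-negative species that thrive on meat proteins and fats. Their dominance reduces evenness, which lowers Shannon diversity even if many original taxa persist. Drought-tolerant Aspergillus benefits from the same dry, oxygenated surface and from spores in the ripening room. The interior changes less because it receives few colonists, has little oxygen, and takes up salt and dries more slowly. These are shifts in relative abundance, so they show which organisms come to dominate without establishing how the total microbial load changes.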